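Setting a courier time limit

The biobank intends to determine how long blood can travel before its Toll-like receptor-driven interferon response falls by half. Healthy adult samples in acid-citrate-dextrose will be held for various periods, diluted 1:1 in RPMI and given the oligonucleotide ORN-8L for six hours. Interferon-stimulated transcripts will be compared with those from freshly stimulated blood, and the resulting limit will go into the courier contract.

1. Stimulate with R848, which induces interferon genes in this assay. ORN-8L gives that signature in isolated mononuclear cells but mainly inflammatory genes in six-hour citrated adult blood, leaving no interferon response whose decline you could time.
2. Check this locally, since labs' results are mixed. Compare ORN-8L, R848 and medium in fresh blood and matched mononuclear cells.
3. Require at least twofold induction of IFIT1 and MX1 in fresh blood, because every delayed sample depends on that reference.
4. Once R848 passes, run the holding series with it and set the limit.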